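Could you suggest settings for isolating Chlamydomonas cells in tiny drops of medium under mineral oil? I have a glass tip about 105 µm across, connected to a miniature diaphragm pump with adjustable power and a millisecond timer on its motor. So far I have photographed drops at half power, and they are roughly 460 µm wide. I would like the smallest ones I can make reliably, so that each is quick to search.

Turn the pump all the way up and control size with time. Weak drive needs longer pulses to eject reliably, probably because pressure builds too slowly to overcome surface tension cleanly, and this can roughly double the smallest usable volume.

Begin at 10 ms with no restrictor. Measure several drops, using V = πd³/6 for diameter d, and trim 1–2 ms per round. When misses appear or sizes spread sharply, go back one step. Around 25 nL is a reasonable hope, but rigs differ, so verify it with a fresh set.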